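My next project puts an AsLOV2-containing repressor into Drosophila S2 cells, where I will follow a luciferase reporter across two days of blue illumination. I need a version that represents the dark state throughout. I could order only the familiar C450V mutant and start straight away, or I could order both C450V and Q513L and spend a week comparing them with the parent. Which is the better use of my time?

A mutation described as locking AsLOV2 can leave it responsive to hours of light. In HEK293T-derived cells, a Gal4-VP64 insertion switch carrying C450V changes expression around twentyfold overnight, while its Q513L counterpart holds steady. The picture varies from lab to lab, and fly cells with a repressor may behave differently, so I have to find out directly. With C450V alone, I could mistake its response for a general effect of my lamps.

The comparison needs both mutants, the parent and the repressor without AsLOV2, each kept dark or given the entire two-day exposure. I will subtract background and stay within the reporter's unsaturated range. If the repressor without the domain responds, light is acting on the assay by another route.

For each mutant, I want dark divided by light to be close to one, with raw output equal to the dark parent's. A broken repressor would also be flat, so I will check expression if mine is inactive in darkness.

I will order both and keep only a mutant that meets those conditions.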